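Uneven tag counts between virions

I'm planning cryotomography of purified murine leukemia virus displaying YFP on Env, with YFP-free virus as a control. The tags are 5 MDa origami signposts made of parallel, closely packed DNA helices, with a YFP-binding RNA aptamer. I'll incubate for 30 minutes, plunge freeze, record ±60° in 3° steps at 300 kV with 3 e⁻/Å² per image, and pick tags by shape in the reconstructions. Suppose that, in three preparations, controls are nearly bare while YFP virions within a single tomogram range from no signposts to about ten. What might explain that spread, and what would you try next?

It helps to follow Env from the producer cell to your final count. Cells express different amounts, and each budding virion captures a small, variable number of trimers. During purification, the surface subunit can shed, taking YFP with it if that is where the fusion sits. Some particles may therefore reach the labelling step with little or no target.

Next, only some YFPs acquire a bulky signpost, which adds sampling scatter. With a mean of four tags, chance alone would commonly give one to eight, so much of your range needs no special cause. Virions in one tomogram shared the same solution, making differences in reagent quality unlikely. Thin ice can displace tags above and below a particle, and the missing wedge obscures some orientations, but these effects should mostly lower counts without stripping a heavily labelled virion bare.

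Could the beam erase the tags? Your 41 images total about 123 e⁻/Å², a normal tomography dose. That destroys fine detail, but you are picking a shape tens of nanometres across. Damage would have to obliterate it on one virion while sparing it on an equally exposed neighbour, which is implausible.

The likeliest explanation is real variation in accessible Env-YFP, broadened by incomplete labelling, with the bare controls supporting specificity. I would first compare the counts with a Poisson distribution and with visible Env spikes on each virion, then raise the tag concentration. Smooth particles that remain untagged would indicate low incorporation or shedding, whereas spiky ones that gain tags would indicate low occupancy. Single-particle YFP fluorescence would check the spread independently.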